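When are thousands of observations worth only a handful? Geneticists who size long DNA repeats put thousands of genomes into one amplification reaction, yet the peaks in the readout move when they repeat it. Possibly only a few long molecules get copied. Measuring the same product again merely confirms that reaction's accidents.

Brain imagers have a computational counterpart. One popular noise-removal program begins from a random guess, and rerunning it on identical scans can change which cleaning procedure looks best. No amount of statistical resampling of the first output exposes this.

In both, an impressive quantity of data has passed through a single chancy event.

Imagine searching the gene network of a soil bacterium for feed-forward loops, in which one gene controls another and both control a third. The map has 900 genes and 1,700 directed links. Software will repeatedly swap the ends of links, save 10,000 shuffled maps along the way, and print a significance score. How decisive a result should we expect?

Here the single event is the trail of swaps, and the saved maps are like the molecules in one tube. Each resembles its predecessor, so together they may show too little of what chance can do. The real map then looks more exceptional than it is, and modest evidence passes for proof.

The printout may therefore look overwhelming, while a rerun gives something marginal. The test is to launch at least four runs with different random seeds and compare their distributions. If they conflict, more swaps are needed before and between saved maps, and continued conflict leaves the question open.

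One further trap belongs to the software itself. Many programs score the loop's share of all connected three-gene patterns, and that share can fall while its number rises. Choose the measure in advance, compute both, and publish the range across runs.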